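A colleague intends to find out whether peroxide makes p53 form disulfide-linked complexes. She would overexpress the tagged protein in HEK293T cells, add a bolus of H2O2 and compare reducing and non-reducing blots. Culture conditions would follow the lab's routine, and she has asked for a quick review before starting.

Routine culture usually means high-glucose DMEM, and in that medium this experiment gives no clear complexes, inviting the false conclusion that p53 cannot form them with peroxide. More H2O2 or longer exposure will not help. Cells cultured in low glucose, however, give about as much complex with peroxide as with diamide. She should grow hers at 1 g/L beforehand, trying overnight and several days because the necessary time is unknown. She should then compare untreated, H2O2 and diamide dishes in that medium at about 15 minutes, and report the glucose concentration.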